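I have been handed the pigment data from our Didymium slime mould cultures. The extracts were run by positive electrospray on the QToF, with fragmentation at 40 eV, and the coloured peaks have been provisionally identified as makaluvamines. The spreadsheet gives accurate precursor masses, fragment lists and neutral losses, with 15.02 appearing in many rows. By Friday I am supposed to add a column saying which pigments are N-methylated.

Sorting on 15.02 is tempting, but even methyl-free makaluvamine I sheds •CH₃ and CH₄, apparently by rearranging its core. I would be counting methyls that may not exist.

I will instead look for precursor formulas one CH₂ (14.0157 Da) above an unmethylated parent, then check that the core-containing fragments move too. The protonated core should shift from 188.0818 to 202.0975. Once I have considered O-methyl, S-methyl and side-chain carbons, that agreement earns "putative N-methyl", as does matching an N-methyl reference spectrum. Rows offering only methyl loss stay unassigned.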